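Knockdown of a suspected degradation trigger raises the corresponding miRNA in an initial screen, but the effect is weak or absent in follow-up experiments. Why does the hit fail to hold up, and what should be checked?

Most often the screen overestimated the effect through noise or an off-target response, although a real trigger can be missed if the follow-up conditions differ. First, repeat the original reagent beside two independent ones in the original cells, with ZSWIM8 loss as a positive control.

- If even the original reagent fails, suspect noise or normalization. Use at least three biological replicates and normalize to several stable miRNAs.
- If only the original works despite similar knockdown, it is probably off-target. A rise in the primary transcript or passenger strand points to increased production.
- If the effect tracks knockdown depth, residual trigger may be sufficient, since each molecule can destroy several miRNAs. Aim for over 90% depletion, measure the isoform carrying the site, and sample over three to six days.
- If ZSWIM8 loss barely raises the miRNA, there is little degradation to block. Match the screen's density and differentiation state, or use cells expressing more trigger.
- If ZSWIM8 loss works but deep knockdown does little, other triggers may share the job, so deplete candidates together.

The deciding experiment is to disrupt the endogenous site while preserving transcript expression. A true trigger site mutation raises the mature miRNA, spares the passenger strand and adds nothing in ZSWIM8-null cells. If that fails in responsive cells, move on to another candidate, but keep the mutant line, since a minor trigger may show an effect only once the dominant one is removed.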